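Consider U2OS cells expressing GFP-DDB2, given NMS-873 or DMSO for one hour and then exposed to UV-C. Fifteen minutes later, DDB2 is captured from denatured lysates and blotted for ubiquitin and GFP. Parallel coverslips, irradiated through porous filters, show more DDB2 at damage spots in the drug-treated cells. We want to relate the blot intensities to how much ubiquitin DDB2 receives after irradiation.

Let C be ubiquitin per DDB2, U free ubiquitin, and k and r the attachment and removal constants. Roughly, dC/dt = kU − rC, so the early gain is kUt.

Inhibiting p97 lowers r, but pretreatment, like proteasome inhibition, probably also lowers U. Even perfect trapping cannot preserve conjugates that never formed, so C can drop while DDB2 piles up at lesions.

Therefore measure the response without drug, as ubiquitin/GFP relative to unirradiated DMSO. Since laboratories report mixed outcomes, test pretreatment against that baseline, with its own unirradiated control, and blot for free ubiquitin.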